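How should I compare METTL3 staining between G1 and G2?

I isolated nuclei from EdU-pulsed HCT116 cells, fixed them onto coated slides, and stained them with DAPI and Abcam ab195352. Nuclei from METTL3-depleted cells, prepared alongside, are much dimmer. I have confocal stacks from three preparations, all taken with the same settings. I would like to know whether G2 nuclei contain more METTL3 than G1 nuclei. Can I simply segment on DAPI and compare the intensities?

Yes, ordinary intensity measurement suits this experiment. That antibody causes trouble when people image whole cells to compare nucleus with cytoplasm, because its staining largely misses cytoplasmic METTL3. Your slides hold isolated nuclei, and your question concerns only their contents. It stains that pool well, and your depleted sample supports the specificity of the signal.

Make three-dimensional masks from DAPI, and discard clumped, torn or saturated nuclei. Set aside the EdU-positive ones, which were in S phase. Assign the remainder to G1 or G2 using integrated DAPI intensity, with the G2 peak at about twice the G1 value.

For each nucleus, calculate integrated METTL3 signal as (mean intensity − background) × volume. Report the corrected mean as well. G2 nuclei are generally larger, so they can contain more protein without having a higher concentration.

Finally, take the median for each phase within each preparation and compare those paired values, treating the three preparations as your replicates. Your existing stacks and antibody are suitable for all of this.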